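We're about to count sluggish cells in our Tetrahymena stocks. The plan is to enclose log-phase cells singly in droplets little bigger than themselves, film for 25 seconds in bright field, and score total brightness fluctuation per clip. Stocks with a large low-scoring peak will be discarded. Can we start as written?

Hold off on discarding anything. You would be judging what an individual can do from one overall score in cramped conditions. If activity there is intermittent, a low score can mean either inability or a pause, and a histogram cannot tell you which.

Confined swimming bacteria have prolonged pauses of this sort. Your ciliates may or may not, but if so, you would overcount sluggish cells and could throw away healthy stocks.

To find out, film a good stock for several minutes and plot each cell's fluctuation amplitude through time. Use the standard deviation in a sliding window, initially about 5 seconds, relative to an empty droplet. Steady traces would justify your present method. If single cells show both high and low stretches, draw a threshold between the levels, and judge stocks by the fraction of cells that remain below it almost the whole time. Count the switchers as capable swimmers.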